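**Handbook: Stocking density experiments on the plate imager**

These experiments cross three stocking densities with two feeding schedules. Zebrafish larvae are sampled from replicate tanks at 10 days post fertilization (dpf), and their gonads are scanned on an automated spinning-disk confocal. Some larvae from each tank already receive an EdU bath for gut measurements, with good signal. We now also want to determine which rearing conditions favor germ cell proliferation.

Use phospho-histone H3 (pHH3) for the germline. EdU immersion can leave dividing germ cells entirely unlabeled at this age, even when gut and gonadal soma label well.

1. Fix closely stage-matched larvae overnight at 4°C in 4% paraformaldehyde. Matching matters because the index can change severalfold within two days. Store them in methanol at −20°C for at least 16 hours.
2. Rehydrate them. If pigment obscures the gonad, bleach for 10–15 minutes in 3% H2O2 with 0.5% KOH. Digest with proteinase K to admit antibodies.
3. Reduce background by blocking for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C. Neither target depends on uptake by the living larva.
5. Develop pHH3 with an HRP-conjugated secondary and fluorescent tyramide to strengthen the signal. Add a fluorescent secondary at 1:500 for Vasa, plus DAPI. Use fixed digestion, primary antibody and tyramide conditions, titrated beforehand on spare wild types against a no-primary control.
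6. Scan entire gonads in steps of 5 µm or less, counting each cell once to avoid duplicates.
7. **Count Vasa-positive cells with pHH3 across the whole nucleus as positive.** Software that accepts only metaphase and anaphase shapes loses these prophase cells. With amplification and this rule, around half of normal germ cells may score at 10 dpf.
8. Compute 100 × pHH3-positive germ cells / all germ cells per gonad. G2 cells might be included, so never convert this to a division rate or compare it with somatic EdU.
9. Confirm with germ cell counts at 8, 10, 12 and 14 dpf, allowing about two days' lag. Run TUNEL, since death also changes numbers.

Not every lab sees the EdU failure. Check ours by looking for germ cell label in bathed controls whose counts are climbing.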